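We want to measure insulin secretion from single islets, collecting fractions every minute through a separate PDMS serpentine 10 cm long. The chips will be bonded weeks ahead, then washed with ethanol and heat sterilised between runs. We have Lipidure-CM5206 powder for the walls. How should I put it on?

You need a coating that forms no bonds to stay on an elastomer through repeated cleaning. In that position the solvent probably decides the attachment: swelling lets chains slip into the surface, where shrinkage holds them.

Ethanol is tempting because it scarcely swells PDMS, but Lipidure applied from it can leave walls as adsorptive as bare ones. Insulin lost there would make secretion look smaller, and might blur its pulses.

Use 0.5 wt% polymer in 1:9 ethanol/chloroform by volume, whose blocking survives several rounds of such cleaning. Dissolve 71 mg in 10 mL of the mixture in a fume hood. Fill and drain with glass and PTFE, starting with brief contact on a spare to check for delamination. Dry to constant mass, sterilise and rinse. The evidence concerns albumin, so measure recovery of a dilute insulin standard, both initially and after cleaning.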